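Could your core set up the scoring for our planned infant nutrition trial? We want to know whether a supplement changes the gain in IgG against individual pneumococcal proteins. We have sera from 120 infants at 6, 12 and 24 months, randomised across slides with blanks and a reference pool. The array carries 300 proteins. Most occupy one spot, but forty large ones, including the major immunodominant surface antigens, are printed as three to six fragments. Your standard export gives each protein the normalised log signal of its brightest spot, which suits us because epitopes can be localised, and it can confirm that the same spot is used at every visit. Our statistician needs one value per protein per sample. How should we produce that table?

The endpoint is a gain, so I need to know whether the brightest spot tracks change in a protein fairly. Taking the maximum of six noisy values inflates it, but a roughly constant inflation cancels within an infant. Switching fragments between visits would be worse, though the export can check that. Slide effects are already covered by randomisation and the reference pool.

What does it mean, though, if the same spot always wins? It only means nothing overtook it. Suppose one fragment reads 20,000 at six months and 30,000 at two years, while three others each climb from 500 to 8,000. The export reports a 1.5-fold gain and passes its consistency check, although three quarters of the fragments rose sixteenfold. That seems biologically plausible, since I know infants acquire pneumococci early and their responses broaden with repeated carriage. Leftover maternal IgG could also raise the dominant fragment's starting value.

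The brightest spot also has the least room to rise. A typical scanner stops near 65,000, so a spot starting at 20,000 can show only about threefold, and its binding sites may fill sooner. Both arms could reach that ceiling and look identical, precisely for the immunodominant antigens that matter most. Normalising and taking logs cannot recover the difference.

Would summing help? My example goes from 21,500 to 54,000, or 2.5-fold, still governed by the bright fragment. Averaging logs gives about ninefold, with each fragment's fold change counting equally. Unreactive fragments would dilute that average, but by the same rule in both arms, and I prefer that cost to ignoring responding regions. I can't tell how much masking these sera will produce, but I am fairly confident the maximum is the wrong default.

I would build the table from the spot-level data, giving each protein the mean normalised log signal of all its fragments, fixed across infants and visits, with single-spot proteins unchanged. Before the main run, I would titrate a few 24-month sera to choose a dilution that keeps the strongest fragments in range.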